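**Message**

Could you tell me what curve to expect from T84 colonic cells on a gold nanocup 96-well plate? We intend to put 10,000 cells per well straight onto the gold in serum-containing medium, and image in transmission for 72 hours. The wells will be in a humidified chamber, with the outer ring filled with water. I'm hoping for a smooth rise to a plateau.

**Reply**

Evaporation is the usual fear over three days, but your humidified chamber and water ring should control it.

What makes me doubt the smooth rise is that your readout has a very short reach. A sensor like that registers the part of an object lying almost against it, so a few lightly attached objects can look much like an empty surface.

With a modest inoculum and nothing but serum to anchor it, I suspect you'll see a low, uneven trace, perhaps with no plateau. You could easily mistake that for an insensitive plate.

Caco-2 can behave this way on nanocups. For them, a thin coat of polyethyleneimine (PEI) can give stronger attachment and signal than bare gold, collagen IV or poly-L-lysine, and doubling the inoculum to 20,000 steadies the trace. Findings aren't uniform across labs, and T84 may differ, so run a pilot.

Give half the wells, including blanks, 50 µL of 100 µg/mL PEI for two hours at 37°C. Rinse twice with sterile water, as unbound PEI harms cells, then record baselines in medium. Try 10,000 and 20,000 cells on each surface, and look for a stronger, more repeatable signal from healthy cells.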